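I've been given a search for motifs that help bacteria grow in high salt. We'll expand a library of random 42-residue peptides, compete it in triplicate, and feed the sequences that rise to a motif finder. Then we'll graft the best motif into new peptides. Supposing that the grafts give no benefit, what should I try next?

I'd go back to the input, because the search treats recurrence as evidence of function. Features also recur through inheritance, and copies of one ancestor share their useless parts as faithfully as their useful ones.

My risers could include many mutants of one insert, all passing the read filter in all three cultures. Such a family can be a fifth of a whole dataset, and more of the winners. The finder could then return any stretch of that peptide, and I'd have grafted an irrelevant piece.

Before making more constructs, I'll cluster all measured sequences by single linkage on mismatch counts, at a cutoff where membership is stable, and see how many families supplied the motif. Then I'll keep each family's most precisely measured member and repeat the search, comparing rising representatives with the rest. I'll graft again only if a motif is enriched across unrelated families.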